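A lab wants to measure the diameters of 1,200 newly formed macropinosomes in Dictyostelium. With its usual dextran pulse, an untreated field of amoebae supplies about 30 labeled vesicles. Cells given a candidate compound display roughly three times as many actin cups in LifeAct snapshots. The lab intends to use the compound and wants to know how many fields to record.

Begin with what a snapshot counts. If cups start at rate r and last an average time T, the steady-state count is C = rT. If a fraction f close successfully, vesicles form at rate P = rf. Eliminating r gives P = Cf/T.

Tripling C therefore triples production only if f/T stays constant. Cups that linger three times longer give the same snapshot with no extra vesicles.

The two readouts do diverge in practice. In intact Hydra, 50 µM GdCl3 makes cups much more abundant without detectably increasing dextran-filled macropinosomes after a 20-minute pulse. That evidence is limited, its mechanism is unresolved, and amoebae may respond differently.

Since f and T are unknown here, use the measured vesicle yield:

Fields needed = target vesicles / control vesicles per field = 1,200 / 30 = 40.

Dividing by three could leave only about 400 vesicles. Before recording fewer than 40 fields, pulse treated and untreated cells side by side in at least three independent preparations, wash, and count filled vesicles. Only a gain in that count justifies a reduction.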